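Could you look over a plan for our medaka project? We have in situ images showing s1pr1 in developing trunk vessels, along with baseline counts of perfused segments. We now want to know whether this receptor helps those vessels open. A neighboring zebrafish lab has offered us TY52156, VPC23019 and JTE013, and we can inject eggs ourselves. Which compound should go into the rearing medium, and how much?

Let medaka receptors decide, because the catalog targets may not hold in fish. In zebrafish, the mammalian S1PR3 antagonist TY52156 appears selective for S1pr1 at 100 µM. At 50 µM, VPC23019 appears to block four subtypes, while JTE013 fails to correct S1pr2 overexpression. Those assignments lack binding evidence and cannot be carried over to medaka, but you can use the same kind of test.

1. Find out which other S1P receptors your vessels express.
2. Inject mRNA for each medaka receptor into separate one-cell embryos, including subtypes the drugs supposedly spare. Titrate until each gives a reproducible defect. Without one, you cannot assess that receptor.
3. Divide each group between vehicle and a concentration series of each drug. Extend the series to 50–100 µM if uninjected siblings tolerate it, and treat from early gastrulation until the defect is scorable.
4. Count affected embryos, and choose the drug and dose that lower this fraction only in the s1pr1 group.

Use that condition for your perfusion counts, then check the result by disrupting s1pr1 with CRISPR.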